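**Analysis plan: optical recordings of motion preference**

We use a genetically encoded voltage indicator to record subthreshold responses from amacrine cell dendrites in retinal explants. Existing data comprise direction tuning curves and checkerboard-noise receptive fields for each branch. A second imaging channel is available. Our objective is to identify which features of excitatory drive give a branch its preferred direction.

Map individual glutamate inputs in space and time as the primary experiment, using the second channel. Branch voltage blends overlapping inputs, obscuring size, orientation and surround differences that can rival a timing gradient even when kinetics match.

Fit each release site's width, long axis, surround and time course. Regress these on preferred-axis position, grouping by cell and animal. Sum the fits, equalize properties singly, and report the resulting drop in selectivity.

Only simulations support this expectation, so require split-half agreement and accurate prediction of withheld motion responses before assigning a mechanism.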